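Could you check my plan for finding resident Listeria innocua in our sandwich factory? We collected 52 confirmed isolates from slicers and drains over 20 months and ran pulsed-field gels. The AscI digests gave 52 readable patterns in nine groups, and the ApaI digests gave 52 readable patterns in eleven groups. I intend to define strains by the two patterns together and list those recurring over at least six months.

Your plan is sound. Requiring both profiles causes trouble when an L. innocua clone gives no usable ApaI pattern, because the whole clone then drops out, even if it is the main resident. All 52 of your isolates have both patterns, so none will be lost. Assign a pulsotype to each distinct AscI and ApaI combination, list its sampling dates and sites, and apply your six-month threshold. Report the qualifying types as persistent, bearing in mind that repeated entry on ingredients can also make a type recur.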